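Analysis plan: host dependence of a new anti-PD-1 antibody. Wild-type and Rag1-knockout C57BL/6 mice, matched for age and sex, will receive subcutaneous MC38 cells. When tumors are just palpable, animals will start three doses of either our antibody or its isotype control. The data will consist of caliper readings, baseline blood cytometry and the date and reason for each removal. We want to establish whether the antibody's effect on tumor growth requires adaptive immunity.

Rationale. Early treatment of MC38 can conceal a host difference when mice are partly depleted of T cells. The survivors remain functional, and even less than a fifth of the normal number can support a response against a small immunogenic tumor. Such experiments need a pilot across starting sizes, and sometimes chemoradiotherapy before blockade.

Our comparison uses Rag1 knockouts, which make no mature T or B cells. There is no residual pool to sustain a T-cell response, so we will use the ordinary design of antibody alone against small tumors.

Procedure.

1. Confirm genotypes and verify the absence of mature T and B cells in knockout blood.
2. Check in a small pilot that wild-type mice respond at the planned starting size, since MC38 responsiveness varies between laboratories.
3. Randomize within each genotype to antibody or isotype, balancing tumor size and cage. Give 10 mg/kg intraperitoneally on days 0, 3 and 6.
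4. Measure tumors three times weekly, blind to treatment, until the approved humane endpoint. Calculate volume as length × width²/2.
5. Fit a mixed model to log volume, with genotype, treatment, time and their interactions as fixed effects, and a random intercept and slope for each mouse. Add 1 mm³ to all volumes to accommodate complete regressions.
6. Test the genotype × treatment × time interaction. Report each genotype's treatment effect against its own isotype arm, with a confidence interval, because untreated growth may differ between genotypes. List all removals.

Interpretation. Benefit in wild-type mice that is lost in knockouts, supported by the interaction, will indicate dependence on adaptive immunity. Clear benefit in knockouts will indicate activity that does not require mature T or B cells. If wild-type mice gain nothing, the comparison will be uninformative. We will draw no conclusions about partial T-cell loss.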